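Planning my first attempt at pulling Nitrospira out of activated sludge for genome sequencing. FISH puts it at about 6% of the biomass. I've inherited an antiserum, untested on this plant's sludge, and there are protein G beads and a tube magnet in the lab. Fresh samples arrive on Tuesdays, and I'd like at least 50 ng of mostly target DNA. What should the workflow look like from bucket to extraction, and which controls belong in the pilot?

First, check antiserum specificity by combining immunofluorescence with Nitrospira FISH on your sludge.

On Tuesday, chill 50 ml, freeze an input aliquot and wash the rest in PBS. Sonicate briefly on ice until flocs release microcolonies, then filter at 40 µm. Block about 10^9 cells with 1% BSA, add 1:100 antiserum for 45 minutes, wash twice and rotate with 50 µl beads for 30 minutes, all cold. Wash four times magnetically, extract by bead-beating and quantify by Qubit. Aim to capture 5 × 10^7 cells to cover extraction losses.

Include beads-only, non-immune serum and extraction blank controls, and compare input, bound and unbound fractions by FISH or nxrB qPCR. If neighbours stay stuck to Nitrospira, try cutting protein attachments with 0.25% trypsin-EDTA (15 minutes, 37 °C) before the magnetic washes. It may also release your beads, so compare recovery with an untreated half.

If enrichment fails, sequence the input deeply, since 6% often suffices for genome binning.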